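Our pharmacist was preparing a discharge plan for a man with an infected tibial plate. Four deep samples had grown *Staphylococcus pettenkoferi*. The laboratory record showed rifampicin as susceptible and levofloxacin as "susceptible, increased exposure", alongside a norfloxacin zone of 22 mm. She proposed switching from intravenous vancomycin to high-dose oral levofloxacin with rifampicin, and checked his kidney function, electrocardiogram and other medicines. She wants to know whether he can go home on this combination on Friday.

The switch should wait for a measured levofloxacin minimum inhibitory concentration (MIC). The recorded category appears to have been inferred from norfloxacin passing at 17 mm. For this organism, however, about 36 mm is normal, and 22–25 mm is compatible with levofloxacin resistance. If levofloxacin is inactive, he would effectively be taking rifampicin alone, which readily selects rifampicin resistance.

Continue the current treatment, and ask the laboratory today to return levofloxacin to pending and test it directly. Under EUCAST version 15, an MIC above 0.001 up to 1 mg/L supports her high-dose plan. A value above 1 mg/L means resistance. In that event, have it confirmed by another method, such as a gradient strip after broth microdilution, while the infection team chooses a different companion drug. If no MIC can be obtained, the record should read "not determined", and the regimen should not rely on levofloxacin.

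This concern rests on limited evidence, and his isolate may prove treatable. With infected bone, though, direct testing would be worth considering even with a large zone.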